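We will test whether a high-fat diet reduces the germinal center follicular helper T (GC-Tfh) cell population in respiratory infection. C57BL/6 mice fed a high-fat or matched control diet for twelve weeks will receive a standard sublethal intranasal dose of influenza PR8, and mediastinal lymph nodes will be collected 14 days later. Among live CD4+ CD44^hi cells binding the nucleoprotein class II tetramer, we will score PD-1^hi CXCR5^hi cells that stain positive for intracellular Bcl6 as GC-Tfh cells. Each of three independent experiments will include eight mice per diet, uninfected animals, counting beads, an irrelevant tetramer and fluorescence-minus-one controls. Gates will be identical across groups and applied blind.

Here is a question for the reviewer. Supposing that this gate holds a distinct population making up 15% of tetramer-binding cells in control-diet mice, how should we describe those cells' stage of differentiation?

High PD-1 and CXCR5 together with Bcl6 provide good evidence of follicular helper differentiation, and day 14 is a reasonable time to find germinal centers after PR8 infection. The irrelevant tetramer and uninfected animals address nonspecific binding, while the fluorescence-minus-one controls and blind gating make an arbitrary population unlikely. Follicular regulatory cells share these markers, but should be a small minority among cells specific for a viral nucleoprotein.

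What remains is whether the markers could be running ahead of the cells' maturity. T cells begin raising PD-1, CXCR5 and Bcl6 before germinal centers exist, so a harvest in the first week could put precursors in this gate. Reports are mixed on how far such early cells differ from mature ones, but that question does not affect this design. The population comes from control-diet mice two weeks after a standard PR8 infection, when germinal centers in the mediastinal node are near their peak. At that point, less differentiated cells and memory precursors should fall mostly in the lower PD-1 and CXCR5 gates.

The authors should therefore call these cells nucleoprotein-specific GC-Tfh cells and state the markers and day of collection that define them. They can check their own infection's timing by staining spare cells for GL7 and Fas on B cells, as a routine confirmation. I am comfortable with the label on the present design, and the comparison between diets can go ahead unchanged.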